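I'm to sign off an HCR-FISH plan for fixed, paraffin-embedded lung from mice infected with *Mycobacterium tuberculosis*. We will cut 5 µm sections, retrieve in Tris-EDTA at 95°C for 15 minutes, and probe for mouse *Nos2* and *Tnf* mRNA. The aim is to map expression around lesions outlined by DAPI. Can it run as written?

Heat alone, in tissue containing thick-walled cells, makes me pause, because a target that reagent cannot reach looks absent. Fungal walls soaked in a signal-boosting radical can show no magnetic resonance gain until ground, probably for that reason.

With tubercle bacilli, the capsule and mycolic acids probably hide much single-operon mRNA even when rRNA stains. That calls for opening them from outside under RNase inhibition, with steps including glycosidases, SDS, acid, two mycolate esterases, lysozyme and finally heat. Reports are mixed, so I'd check it on a known bacterial message.

But that problem requires the transcript to be inside the bacterium. Both of ours are mouse transcripts, lying in host cells, and the probes never have to cross a bacterial envelope. Retrieval is all that they need. I'll approve the plan unchanged, with 15 minutes at 95°C followed by our usual hybridization.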